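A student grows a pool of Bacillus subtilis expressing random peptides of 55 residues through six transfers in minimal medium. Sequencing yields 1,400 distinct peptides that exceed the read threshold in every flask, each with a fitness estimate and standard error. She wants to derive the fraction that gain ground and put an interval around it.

Such pools grow from founder clones, whose mutants can also pass filters in every flask. A founder represented by m sequences thus casts m votes for one random draw, distorting the fraction and narrowing its interval.

To restore one vote each, cluster peptides by mismatch count using single linkage, at a cutoff where membership is stable. Keep each family's most precisely measured member. If K of these F representatives rise significantly, the rate among detectable families is r = K/F, with standard error √[r(1 − r)/F]. Build the binomial interval from K and F.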